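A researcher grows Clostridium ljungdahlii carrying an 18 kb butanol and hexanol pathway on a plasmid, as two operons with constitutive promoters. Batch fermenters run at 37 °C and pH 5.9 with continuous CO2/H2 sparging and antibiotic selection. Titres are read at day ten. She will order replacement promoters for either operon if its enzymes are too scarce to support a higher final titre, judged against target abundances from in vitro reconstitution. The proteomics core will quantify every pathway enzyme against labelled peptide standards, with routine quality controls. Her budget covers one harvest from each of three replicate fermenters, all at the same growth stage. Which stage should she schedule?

The harvest must show whether enzymes are scarce during the period that limits the day-ten titre. Mid-exponential phase is the customary choice because it is reproducible and constitutive expression is usually strong then. It serves here only if abundance during growth represents abundance while the alcohols are being made.

On CO2 and H2, growing C. ljungdahlii sends most of its carbon to acetate, which it needs to make for ATP. Reduction to alcohols is generally favoured as growth slows and acids accumulate. Continuous sparging keeps supplying carbon and electrons after biomass levels off, so much of a ten-day batch can be spent producing without growing. Butyrate and caproate released earlier can also be taken back up and reduced. The exact timing in this strain is unknown, but the later period probably offers the most room to raise titre.

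Constitutive promoters do not guarantee constant protein through that period. Synthesis falls in energy-limited, non-growing cells while degradation continues, and each foreign enzyme has its own lifetime. An operon could therefore meet its targets in exponential phase and fall short for days afterwards. Antibiotic selection reduces loss of the large plasmid but cannot prevent this decline. An early harvest risks wrongly clearing the promoters she most needs to replace.

Waiting until day ten creates the opposite problem, because lysis and proteolysis after production has ended could make adequate expression look deficient. Gas stripping may remove some alcohol, but that affects recovered titre without changing when the enzymes are needed. Labelled standards make the measurement accurate, although only for the moment sampled.

She should schedule all three harvests in established stationary phase, about two days after optical density plateaus and before appreciable lysis. The one precaution is to time this from each fermenter's own growth curve, since lag times vary. This is probably the most informative single stage, and a shortfall there would call for promoters that stay active after growth stops.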